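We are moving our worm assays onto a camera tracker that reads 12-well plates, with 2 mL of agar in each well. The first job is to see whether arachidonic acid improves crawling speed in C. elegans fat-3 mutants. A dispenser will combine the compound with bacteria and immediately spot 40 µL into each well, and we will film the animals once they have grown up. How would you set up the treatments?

An unchanged speed in a feeding assay can mean either that the lipid does not matter or that too little reached the worm. No tracker can separate those cases. Because your dispenser adds lipid at seeding, load it with methyl arachidonate. The free acid can give a false negative by this route, and its sodium salt may do likewise.

Keep a 100 mM ethanol solution of the pure ester (31.9 mg/mL) frozen under inert gas. Base the dose on each well's agar: 50 µM × 2 mL ÷ 100 mM comes to 1 µL. For 40 µL spots, combine 25 µL of stock with 975 µL of bacteria just before dispensing. Substitute ethanol in the vehicle mix, and film age-matched animals at one temperature.

The case for the ester rests largely on developmental rescue, so test a dose range and devote some wells to the free acid. Should speed stay flat, look for restored 2-AG and anandamide in washed worms by LC-MS/MS before ruling arachidonate out.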